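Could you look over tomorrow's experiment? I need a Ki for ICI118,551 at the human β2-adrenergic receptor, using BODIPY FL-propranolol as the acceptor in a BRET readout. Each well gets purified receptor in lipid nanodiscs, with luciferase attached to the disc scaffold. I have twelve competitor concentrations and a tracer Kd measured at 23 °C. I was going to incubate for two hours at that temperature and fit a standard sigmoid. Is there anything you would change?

I would keep your plan. Had you been using living cells, I would have moved the incubation onto ice. In that setting, a little ICI118,551 boosts the bystander signal over two hours at room temperature, even when dominant-negative dynamin is present. Newly surfaced receptors may be responsible, though that remains a hypothesis. Your receptors are purified and held in nanodiscs, with no cellular reserve to draw on, and staying at 23 °C also lets you use the Kd you have.

Set up the twelve concentrations alongside wells with tracer only, without tracer, and with saturating competitor. Keep the receptor concentration low enough that binding does not appreciably deplete either ligand. After two hours, add substrate and record acceptor emission divided by donor emission. Take away the ratio from the wells without tracer, convert to a percentage of tracer alone, and fit your one-site model. Read a duplicate plate later to establish that binding has settled. Finally, divide the IC50 by (1 + [tracer]/Kd) and report that as the Ki in nanodiscs at 23 °C.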